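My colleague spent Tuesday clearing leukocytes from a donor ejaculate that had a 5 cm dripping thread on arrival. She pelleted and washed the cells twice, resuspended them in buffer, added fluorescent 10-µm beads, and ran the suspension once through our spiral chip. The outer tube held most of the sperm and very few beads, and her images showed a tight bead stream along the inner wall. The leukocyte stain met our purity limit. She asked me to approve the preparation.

The long thread made me pause, because viscous semen can defeat a spiral even after 50-fold dilution. When such semen goes in unwashed, leukocyte-sized particles can follow the sperm outward, apparently because surviving gel-like material displaces them from the inner wall. Sperm recovery looks normal throughout, and a pass or two is spent conditioning the fluid before purification begins.

Her cells, though, had been washed twice and put into buffer. The thread length described seminal fluid that she had already poured off, so it had no bearing on what entered the channel. The beads at the inner wall are just what a washed suspension should give.

I therefore reviewed the run in the ordinary way. I divided the total beads in the outer tube by the total loaded to get carryover, did the same with sperm to get recovery, and checked the stain against our limit. Everything was in order. Extra passes for conditioning would only have cost sperm, so I approved the single-pass preparation as it stood.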